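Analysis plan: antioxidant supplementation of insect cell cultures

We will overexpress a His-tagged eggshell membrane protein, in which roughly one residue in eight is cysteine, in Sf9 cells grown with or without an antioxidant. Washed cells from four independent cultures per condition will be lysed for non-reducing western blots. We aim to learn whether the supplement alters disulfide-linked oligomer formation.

The high cysteine content matters here, since such proteins, when overexpressed, can run entirely as oligomers under both conditions and hide a difference. A preliminary blot will show whether ours runs that way.

Pellets will be divided and lysed in reductant-free buffer with or without N-ethylmaleimide. Once excess blocker is removed, unboiled aliquots will receive 0 or 4% final β-mercaptoethanol. They will run in separated groups on 10% SDS-PAGE, and the full gel, including wells, will be transferred. Blocking will be adopted if it raises the monomer signal.

Mixtures in the blocked, non-reduced lanes will be analyzed as they stand. Should those lanes hold only oligomer, we will try partial reduction, titrating down from 4% if only monomer appears and up if only oligomer does. An unchanging pattern will be treated as suspected aggregation.

All cultures will then be processed at one dose, time, temperature and protein concentration, with expression and loading matched. We will compare oligomer/(monomer + dimer + oligomer) between conditions and report it as the fraction remaining after the specified treatment.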